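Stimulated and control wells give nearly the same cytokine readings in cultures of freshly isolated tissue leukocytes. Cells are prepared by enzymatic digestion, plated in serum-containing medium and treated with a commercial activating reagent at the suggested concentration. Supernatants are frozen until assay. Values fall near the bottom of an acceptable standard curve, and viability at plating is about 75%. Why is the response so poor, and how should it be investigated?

Most likely, too few cells are responding to that stimulus within the collection time. Suggested concentrations usually come from blood cells, splenocytes or cell lines, whereas the relevant producers may be rare in a tissue digest. Confirm that the reagent acts on your cell type, then test a threefold dilution series around the suggested dose at 6, 24 and 48 hours. Use about 500,000 live leukocytes in 200 µL, enriching with CD45 beads or Percoll if necessary.

Digestion damage comes next. A viability of 75% is marginal and may fall considerably overnight, and proteases can strip receptors from surviving cells. Shorten the digest to about 30 minutes, use a low-protease collagenase with DNase, remove dead cells and rest the remainder for an hour or two before stimulation.

The third possibility is an inactive or incorrectly used reagent. Try a fresh aliquot, recheck the dilution and see whether it needs plate coating, crosslinking or costimulation.

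One experiment should separate these. Prepare tissue cells, mechanically dissociated splenocytes and splenocytes put through your digestion (use blood leukocytes if spleen is unavailable). Give each medium, your reagent or a positive control, such as PMA at 50 ng/mL with ionomycin at 500 ng/mL for lymphocyte cytokines, or LPS at 100 ng/mL for myeloid ones. Recheck viability at harvest.

If undigested cells respond only to the positive control, suspect the reagent. If digestion abolishes their response, fix the digest. If both splenocyte preparations respond but tissue cells don't, the producers are scarce, dying or suppressed by neighbouring cells, and enrichment is the next step.

The acceptable curve makes assay failure unlikely, though spiking standard into a supernatant will reveal interference. Assay samples with minimal dilution after a single thaw. Readings this close to the floor can hide a real difference, so if they stay low, switch to ELISpot or intracellular staining, which detect rare responders much better.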